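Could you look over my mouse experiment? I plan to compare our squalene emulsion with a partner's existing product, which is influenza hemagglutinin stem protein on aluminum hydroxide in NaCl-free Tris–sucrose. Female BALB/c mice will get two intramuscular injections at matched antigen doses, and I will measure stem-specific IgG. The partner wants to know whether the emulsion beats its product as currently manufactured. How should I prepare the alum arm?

Use the product as supplied, resuspended according to its instructions.

Its buffer would matter if you wanted this arm to represent what alum can achieve. In mice, stem protein on aluminum hydroxide raises lower titers and protects less well in NaCl-free Tris–sucrose than with 140 mM NaCl, even though over 90% is adsorbed either way. A general claim of superiority to alum therefore needs a comparator with near-physiological salt.

Your partner, however, is asking about the product it makes today. The buffer is part of that product, and adding salt would give you a comparator that it does not manufacture.

Randomize the mice, and match the antigen dose, injection volume, schedule and bleed days. Assay the sera blind, with both arms represented on each plate. Compare log titers, and report the ratio of geometric means with its confidence interval, naming the product, lot and buffer so that readers know what the result covers. Go ahead with the unchanged product as your control.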